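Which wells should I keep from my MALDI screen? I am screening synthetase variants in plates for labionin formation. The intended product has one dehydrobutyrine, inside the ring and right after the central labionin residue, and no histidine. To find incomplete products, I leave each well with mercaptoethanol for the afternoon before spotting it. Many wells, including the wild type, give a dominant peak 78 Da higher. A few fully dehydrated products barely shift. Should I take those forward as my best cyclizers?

First verify the ring by a route that does not involve thiol addition, using both shifting and nonshifting wells. Look for no iodoacetamide adduct (+57.02 Da) and little fragmentation inside the ring. Then hydrolyze, derivatize and run LC-MS to tell labionin from isobaric lanthionine plus dehydroalanine.

Your current rule may discard your best enzymes. Forming labionin can make the adjacent dehydrobutyrine much more reactive despite the quaternary carbon, probably by bending it toward the product geometry. Correct product can be mostly labeled in an afternoon, while linear dehydrobutyrine stays unchanged. This happens in the well, so MALDI sees it just as electrospray would.

Retest at about 10 µM peptide and 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Spot at one and five hours, calculate f = adduct/(adduct + unreacted), assuming similar ionization, and check that −ln(1 − f)/t stays constant.

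Support for this effect is narrow, so include a dehydrated linear control with alanines replacing the ring-forming serines and cysteine.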